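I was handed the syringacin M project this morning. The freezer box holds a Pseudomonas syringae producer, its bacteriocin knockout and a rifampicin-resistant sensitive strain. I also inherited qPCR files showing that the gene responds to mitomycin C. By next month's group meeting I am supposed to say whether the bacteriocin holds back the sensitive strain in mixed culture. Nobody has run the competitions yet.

Colony counts can only register bacteriocin that gets out of the producer, and syringacin M has no known lysis gene to let it out. My qPCR files therefore promise little. Neither mitomycin C nor UV is likely to give suppression, probably because the protein remains trapped. Drying frees it, apparently from dying cells, so I will plan around that.

I'll pair the sensitive strain 1:1 with producer or knockout, all at OD600 0.01, and put 5 µL on paper discs over King's B with a soft overlay containing 1 mM CaCl₂. After 16 hours at 28°C, half the discs will spend four hours in a sealed box above saturated MgCl₂. I should expect only about one producer in a hundred to survive.

I mustn't stop there, because the effect emerges during regrowth. The discs go unrinsed onto fresh plates until hour 48.

My score will be log10(sensitive CFU with knockout / sensitive CFU with producer), which should be positive only after drying. This rests on one strain pair, so my undried half is a necessary check.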